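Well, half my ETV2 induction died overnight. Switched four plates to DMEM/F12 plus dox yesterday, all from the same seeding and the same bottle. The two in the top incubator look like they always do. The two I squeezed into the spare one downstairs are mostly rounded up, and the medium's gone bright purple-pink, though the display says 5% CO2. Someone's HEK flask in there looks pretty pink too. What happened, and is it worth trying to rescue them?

The spare incubator almost certainly has little or no CO2, whatever the display says. Without it, bicarbonate-buffered medium climbs to around pH 8 or above and the phenol red turns purple-pink. Your upstairs plates clear the cells, medium and dox, and the pink HEK flask points to the same fault. A drifted or failed sensor is likeliest given the 5% reading, but the display could be showing the setpoint while the cylinder is empty or the line is closed.

I'd write those two plates off for experiments. After a night at that pH in such lean medium, most rounded cells won't recover, and the survivors won't be comparable with a normal induction. Carry on with the good pair and seed replacements today if you need the numbers.

If the cells are precious, a rescue only costs one feed. Replace the medium with fresh DMEM/F12 plus dox, ideally warmed and gassed in the good incubator for about 30 minutes, and move the plates upstairs straight away while it equilibrates. Skip the wash, since the survivors will be loosely attached. If plenty have flattened out by tomorrow, keep them separately for something like antibody testing. If they're still round or floating, discard them.

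Tell the HEK owner and whoever looks after the incubator now, and put a note on the door. Check the cylinder, regulator and tubing, then measure the CO2 with an independent analyzer or Fyrite. If you have neither, put a dish of cell-free medium in each incubator for three or four hours and compare the colors immediately on removal, since both will turn pink in room air. If gas is reaching the incubator but the level is low, the sensor probably needs recalibrating or replacing. Check the temperature and water pan too, because some CO2 sensors misread when the chamber is dry. Before trusting it with cells again, make sure a test dish stays red-orange overnight.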